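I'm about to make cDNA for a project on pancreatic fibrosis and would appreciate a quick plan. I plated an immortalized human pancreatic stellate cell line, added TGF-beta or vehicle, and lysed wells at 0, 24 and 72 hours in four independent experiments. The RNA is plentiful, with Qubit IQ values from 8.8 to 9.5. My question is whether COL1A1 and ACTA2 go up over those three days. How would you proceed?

Go ahead with standard RT-qPCR on all your samples, including the earliest ones.

A reassuring IQ can conceal severe degradation in RNase-rich preparations, which need electrophoresis before use. Neonatal pig islets in culture days 0 and 1 are the cautionary case, with RNA integrity numbers of around 2 to 3 expected, probably because acinar cells come through the isolation. An established stellate line carries no acinar cells, so your first harvests have no such source of damage. What little evidence there is against IQ does not extend to cultures like yours.

Convert the same mass of DNase-treated RNA from each well. Amplify both targets and two reference genes with efficient, validated primers, alongside no-template and no-RT controls. Make sure TGF-beta leaves the references unchanged, then calculate 2^(−ΔΔCt) against the time-matched vehicle, counting each independent experiment as one replicate. When you write it up, list the IQ values and mention that integrity was not separately confirmed.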